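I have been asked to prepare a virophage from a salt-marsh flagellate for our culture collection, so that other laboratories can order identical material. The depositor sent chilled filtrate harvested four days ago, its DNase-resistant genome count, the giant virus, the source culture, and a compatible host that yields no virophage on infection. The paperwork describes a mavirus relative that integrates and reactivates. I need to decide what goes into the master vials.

My first instinct is to freeze the filtrate, but mavirus-like particles reportedly do not stay infectious that way. I could end up distributing tubes that pass qPCR and infect nothing. Banking only the source culture will not give uniform material either, since each induction might release a different mixture.

So my master vials should contain cloned carriers made from the compatible host. I will filter twice at 0.22 µm, check that the giant virus is gone, and inoculate at several doses. After a week of passaging, I want washed cells averaging 0.1–0.3 polymerase B copies per genome, so that most carriers hold one copy. Plating at 0.3 cells per well will give few positives, which means several plates. I will cryopreserve those positives alongside unmodified host.

For orders, I will induce thawed carriers with giant virus and amplify once, keeping virophage at or below 0.01 per cell to avoid suppressing its helper.

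These settings come from Cafeteria, and the freezing claim is poorly documented. Before listing the deposit, I will test thawed filtrate, recover a cell vial, and sequence the product.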